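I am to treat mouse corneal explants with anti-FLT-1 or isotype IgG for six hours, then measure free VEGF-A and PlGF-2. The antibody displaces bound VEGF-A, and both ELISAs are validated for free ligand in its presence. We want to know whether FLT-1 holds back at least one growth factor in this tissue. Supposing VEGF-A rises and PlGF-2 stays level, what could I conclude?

Dissection injury could raise VEGF-A, but the isotype explants are cut too.

What gives me pause is that I would be judging two hidden stores by what one reagent lets out. Each rise is roughly the store multiplied by the share released, so poor release can pass for an empty store. An anti-FLT-1 antibody can indeed free VEGF-A while leaving PlGF-2 bound, for unknown reasons, and ours might do so.

To mislead me, though, that needs a conclusion resting on the flat reading. Our question is whether at least one factor is held, and a rise in a ligand that the antibody displaces supports a yes. Whether the receptor holds plenty of PlGF-2 or none, the answer stands.

I'll run the experiment as written. Given that result, I would report support for sequestration by FLT-1, on the strength of VEGF-A.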